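Flow cytometry is supposed to tell you whether you have depleted a mouse's dendritic cells. In inflamed lungs, though, the broad count can hold steady after successful depletion, because inflammatory dendritic cells rise as conventional ones fall, and both get counted together.

Now take enzyme therapy in Fabry mice. One class of stored kidney lipid responds, while its hydroxylated relatives stay put, and nobody knows why. Add the classes, and differences between treatments shrink. Whether by opposition or dilution, lumping things together erases a real effect.

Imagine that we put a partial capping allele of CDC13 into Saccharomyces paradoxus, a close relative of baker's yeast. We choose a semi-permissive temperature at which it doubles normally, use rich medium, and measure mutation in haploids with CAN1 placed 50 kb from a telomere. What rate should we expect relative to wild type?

If you said the same rate, you probably relied on doubling time, another lumped number. It follows the majority and barely notices exceptions. Our case resembles the kidney more than the lung: ordinary cells dilute the few that lose a long stretch of one DNA strand. If just 1% of surviving divisions expose the reporter, and exposure makes it 300 times more mutable, your prediction is fourfold too low.

In baker's yeast, normal growth is compatible with single-stranded tracts over 70 kb long. For one allele, mutation rises about fourfold at 50 kb and returns to baseline by about 90 kb. So suspect an increase in the relative, without promising its size. To find out, put reporters near 30, 50, 70 and 120 kb, run at least twelve cultures per strain, and look for an excess over wild type that declines inward.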